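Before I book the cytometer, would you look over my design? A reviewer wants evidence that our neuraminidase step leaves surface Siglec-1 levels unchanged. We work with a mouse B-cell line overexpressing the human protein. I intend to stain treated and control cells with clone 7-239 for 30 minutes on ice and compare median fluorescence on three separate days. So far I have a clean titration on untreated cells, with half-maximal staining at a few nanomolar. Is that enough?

As designed, the experiment will probably show an increase even if receptor levels are constant. On untreated cells, nearby sialic acids engage Siglec-1 and restrict access for 7-239, and nanomolar potency does not protect you from this. To answer the reviewer, make 7D2 your main readout. Both antibodies block the ligand interaction, yet 7D2 gains little signal when sialic acids are removed.

1. **Prepare paired samples.** On each day, hold one aliquot in buffer and another in 0.4 U/ml Clostridium perfringens neuraminidase, both for one hour at 37 °C. A drop in MAL-II binding shows that digestion worked.
2. **Extend the titration.** Run both clones on treated and control cells. Your existing curve can level off without accounting for all the receptor, and nobody can yet promise that a higher dose or longer incubation would fix that.
3. **Stain separately.** Use 7D2 for approximate abundance and 7-239 for accessibility. Sharing a tube would let the probes alter each other's binding.
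4. **Calculate the changes.** Remove background from each median and take treated over control to obtain R for each clone. Report both values, along with R(7-239) divided by R(7D2) as an uncalibrated unmasking index.
5. **Verify function.** Look for greater GM3 liposome binding after treatment, and show that a Siglec-1 blocker prevents it. Avoid scaling those data to 7-239, which shares part of the same increase.

Nearly constant 7D2 staining, together with an index above one on each day, lets you tell the reviewer that a similar amount of receptor has become more accessible. If neither clone shifts despite successful digestion, your line may have little masking. If both shift considerably, settle the abundance question with surface biotinylation and an immunoblot. That assay is also worth adding if the reviewer wants independent proof, because 7D2 has had only limited validation as a reference.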